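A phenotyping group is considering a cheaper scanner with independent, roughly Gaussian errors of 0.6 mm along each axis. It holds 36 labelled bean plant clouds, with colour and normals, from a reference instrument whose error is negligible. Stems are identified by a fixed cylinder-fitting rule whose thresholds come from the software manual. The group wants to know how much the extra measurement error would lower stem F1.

A measured coordinate is x = t + e, where t is the true position and e is scanner error. A network trained on a few dozen plants may memorise t, which is the likely reason that noise far exceeding e can help training. Here the rule is fixed, so nothing is memorised and only e needs simulating.

The reference supplies t, giving x = t + (0.6 mm)z, with z drawn independently from a standard normal distribution. Generate repeated copies at this realistic level, run the rule, and subtract their mean stem F1 from the reference score.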